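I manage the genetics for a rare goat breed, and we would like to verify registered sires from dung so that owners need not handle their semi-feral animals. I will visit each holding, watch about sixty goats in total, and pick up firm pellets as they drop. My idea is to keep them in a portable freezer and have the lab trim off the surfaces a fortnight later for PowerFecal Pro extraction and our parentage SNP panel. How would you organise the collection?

Rinse the goat cells off before anything is frozen, because trimming frozen pellets can leave most SNPs unread. Drop each fresh pellet into a roomy tube holding 800 µL of CD1 lysis buffer and shake, keeping it intact. Simply soaking it is insufficient. Discard the pellet, freeze the wash promptly at −20°C, and have the lab extract that liquid directly within a month.

The evidence comes from koalas, so first try both approaches on a few goats, comparing the fraction of loci uncalled and the agreement between duplicate pellets.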